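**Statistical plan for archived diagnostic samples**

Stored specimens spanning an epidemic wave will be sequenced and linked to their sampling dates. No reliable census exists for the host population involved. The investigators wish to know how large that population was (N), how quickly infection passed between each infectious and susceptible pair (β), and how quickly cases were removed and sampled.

**Rationale.** Agreement between chains will not be treated as proof of accuracy. The birth-death SIR model in BEAST2 v2.1.3, left on default priors, may return about five times the true N and a tenth of the true β. Fixing the topology is no remedy.

**Estimation.** Approximate Bayesian computation, which generally gets nearer to both values, will therefore run alongside it. For each candidate parameter set, ten simulated trees will be cut down at random to the size of the dated maximum-likelihood tree. After ladderizing and division by mean branch length, they will be compared with that tree through a normalized tree-shape kernel. Their average similarity k will drive a 10,000-step chain with flat priors and symmetric moves. The acceptance probability will be min(1, exp[2(k_new − k_old)/τ]), with τ decaying from 0.02 toward 0.01.

**Reporting.** Both methods' draws will appear on a plot of N against β. BEAST2 will supply removal and sampling rates, for which the kernel approach is weaker.

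**Verification.** The bias has not appeared consistently across laboratories. Each method's error will first be measured on realistic synthetic alignments with known parameters.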